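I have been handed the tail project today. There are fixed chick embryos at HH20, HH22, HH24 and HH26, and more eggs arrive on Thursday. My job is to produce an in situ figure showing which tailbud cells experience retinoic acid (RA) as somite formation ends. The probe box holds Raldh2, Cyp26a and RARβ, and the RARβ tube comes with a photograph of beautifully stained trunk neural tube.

A target gene reports RA only in cells where that gene can respond, and RARβ responds poorly in the late chick tailbud. The photograph therefore vouches only for the probe. If I relied on it, I could draw an active region as silent.

I need an antisense Crabp2 probe. The coding region, roughly 414 bases, plus short flanks will do, once I have checked that it isn't Crabp1. Its DR1/DR2 response elements might explain why it outperforms RARβ, which uses DR5, but that is unproven.

I'll stain siblings for Raldh2 and Cyp26a to place sources and sinks, then section sagittally and transversely. I expect Crabp2 in mesoderm progenitors first, in the neural chordoneural hinge by HH24, and in a few distal notochord cells by HH26.

That expectation rests on small samples, so Thursday's eggs go to validation. I'll culture HH20 tailbuds for 24 hours in vehicle, 5 µM RAR and RXR antagonists, 1-10 µM disulfiram or 100 nM all-trans RA, and develop them together. Fading under inhibition matters most, since induction cannot show what drives normal expression.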